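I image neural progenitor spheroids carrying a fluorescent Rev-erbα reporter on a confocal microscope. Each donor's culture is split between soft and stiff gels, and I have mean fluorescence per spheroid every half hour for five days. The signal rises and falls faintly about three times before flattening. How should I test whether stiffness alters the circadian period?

Measure each detrended trace five ways over one window: a damped cosine fit, and mean intervals between peaks, troughs, upward mean-crossings and downward mean-crossings. Faint cycles can change shape, shifting these landmarks unequally, so one measure may show significant shortening while another shows significant lengthening.

Test each separately, permuting gel labels within donors, with Bonferroni correction. Show all five differences, since averaging conceals disagreement. Matching signs support a direction, and a lone effect is tentative. If significant results oppose each other, report the effect of stiffness as unresolved.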